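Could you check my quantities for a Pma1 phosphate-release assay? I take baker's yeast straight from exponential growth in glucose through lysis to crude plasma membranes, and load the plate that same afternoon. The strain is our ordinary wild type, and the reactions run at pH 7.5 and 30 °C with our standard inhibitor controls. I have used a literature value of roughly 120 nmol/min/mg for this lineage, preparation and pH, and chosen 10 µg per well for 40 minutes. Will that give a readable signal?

Start by calculating the expected yield: nmol phosphate = specific activity × mg protein × minutes. For you, that is 120 × 0.010 × 40, or 48 nmol from Pma1, which should be easy to read.

Literature values badly overpredict the signal when cells have been starved of glucose and their membranes stored frozen. Your cells go directly from glucose to a same-day assay, so neither loss applies. Go ahead with the quantities you chose.

1. Make up the buffers, ATP and colour reagent before harvesting, and keep the lysate and membranes on ice as you work.

2. Measure the protein concentration on a separate portion, then dilute the membranes so that each well receives 10 µg in the same volume.

3. Prepare phosphate standards from 0 to 100 nmol in assay buffer. Your predicted yield sits near the middle, leaving room for phosphate released by other enzymes.

4. Lay out the standard conditions in triplicate: no inhibitor, 400 µM vanadate and 40 µM oligomycin. Match the solvent across wells, and include ATP without membranes as a blank.

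5. Start the reactions with MgATP, incubate for 40 minutes at 30 °C and stop them in the order you started them. Develop the colour for the same time in samples and standards.

6. Subtract the blank, convert absorbance to nmol and divide by 0.010 mg and by 40 minutes. With your wild type, the routine calculation applies: Pma1 activity = (total − rate with vanadate) − (total − rate with oligomycin).

7. On the first plate, stop an extra set of wells at 20 minutes. They should contain about half as much phosphate if the reaction is linear. If any sample exceeds the top standard, use less protein or a shorter incubation.

Report the mean and spread from independent cultures. You have no reason to scale up the protein or extend the reaction.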